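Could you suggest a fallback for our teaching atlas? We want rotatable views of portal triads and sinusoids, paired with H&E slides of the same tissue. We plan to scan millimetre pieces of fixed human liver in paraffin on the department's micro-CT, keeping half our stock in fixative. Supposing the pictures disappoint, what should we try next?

Think about what occupies the spaces you want students to see. X-rays distinguish neighbouring materials poorly when their densities are close, especially on a small instrument. Wax in the sinusoids probably has that effect, so your atlas could make a porous organ look solid.

Some laboratories do get cellular detail in paraffin and others don't, so first test yours properly. Give a thin core a long exposure, apply drift correction and phase retrieval, and compare it with its stained sections.

If that falls short, freeze-dry some of the reserved tissue, so that air outlines the vessels. Skip eosin, which dried liver doesn't need. Scan it in a closed, thin-walled holder, then rehydrate and embed for H&E. The layout is largely retained, but only about 30% of the volume may remain, so measure the shrinkage and state it in your captions.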